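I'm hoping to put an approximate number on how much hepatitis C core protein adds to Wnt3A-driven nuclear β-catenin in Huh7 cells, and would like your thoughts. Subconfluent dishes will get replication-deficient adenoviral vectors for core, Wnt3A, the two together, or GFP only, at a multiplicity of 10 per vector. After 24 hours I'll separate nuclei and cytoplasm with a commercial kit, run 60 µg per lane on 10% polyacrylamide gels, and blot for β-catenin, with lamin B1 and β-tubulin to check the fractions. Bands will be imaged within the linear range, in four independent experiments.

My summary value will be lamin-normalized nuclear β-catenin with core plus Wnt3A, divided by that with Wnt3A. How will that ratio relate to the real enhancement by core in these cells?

Let's start with delivery. At 10 infectious units per cell, the ideal Poisson chance of missing a given vector is about 0.005%. Even if the effective dose is only three, about 90% of cells get both, and secreted Wnt3A reaches their neighbors. Huh7 cells transduce readily, so we lose little to untransduced cells. Expression develops over roughly 6 to 12 hours and β-catenin accumulates within a few more, so 24 hours allows a response.

Our numerator does receive a total multiplicity of 20, against 10 in the denominator. Could that mimic cooperation? To create even a 1.5-fold ratio, the extra vector alone would have to raise nuclear β-catenin by half. These are modest doses of nonreplicating virus, and marked stress or competition for expression machinery is more typical at multiplicities approaching the hundreds. We would expect a small contribution, and topping up the Wnt3A dishes with GFP vector would cheaply cancel it.

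Next we have the fractionation. Junctional β-catenin can follow membranes into the nuclear pellet without tubulin revealing it, adding background to both lanes. As a rough illustration, if that makes up 20% of the Wnt3A band, a true twofold enhancement reads as 1.8. It would have to make up half the band to pull that down to 1.5, which is less likely with Wnt-stimulated cells and washed nuclei. Proportional losses during extraction cancel, lamin corrects for loading, and we are measuring within the linear range.

So we should expect the ratio to be a fair approximation of core's real enhancement, perhaps slightly low because of shared background. We can report it as the fold increase in nuclear β-catenin at this Wnt3A dose and 24 hours, using the core-only and GFP lanes to see how much core does without added Wnt3A.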